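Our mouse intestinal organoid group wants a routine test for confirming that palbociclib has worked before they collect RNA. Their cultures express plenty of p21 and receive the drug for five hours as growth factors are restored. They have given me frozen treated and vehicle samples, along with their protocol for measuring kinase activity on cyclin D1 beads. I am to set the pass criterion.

I should not make lower bead activity the criterion, because well-inhibited cultures could fail it. Washing should remove palbociclib, and cyclin D1 complexes from treated cells can retain both activity and CDK4 T172 phosphorylation. The loss shows in p21 complexes, apparently because the active kinase is now p21-free. Abundant p21 before treatment does not make the two precipitates equivalent.

A pass will therefore mean reduced phospho-pRb relative to total pRb in whole lysate, using an antibody validated for mouse. I will set the dose on that ratio, at a G1 time chosen by DNA labeling.

To characterize the kinase, I will split lysates among cyclin D1, cyclin D3 and p21 antibodies. For each, I will record protein recovery, activity per CDK4, and the most acidic CDK4 spot over total CDK4 on two-dimensional gels.

The evidence comes from qualitative blots in one colon carcinoma line, so organoids need their own check. I will include roscovitine throughout stimulation to see whether I can detect a loss of cyclin-bound phosphorylation at all.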